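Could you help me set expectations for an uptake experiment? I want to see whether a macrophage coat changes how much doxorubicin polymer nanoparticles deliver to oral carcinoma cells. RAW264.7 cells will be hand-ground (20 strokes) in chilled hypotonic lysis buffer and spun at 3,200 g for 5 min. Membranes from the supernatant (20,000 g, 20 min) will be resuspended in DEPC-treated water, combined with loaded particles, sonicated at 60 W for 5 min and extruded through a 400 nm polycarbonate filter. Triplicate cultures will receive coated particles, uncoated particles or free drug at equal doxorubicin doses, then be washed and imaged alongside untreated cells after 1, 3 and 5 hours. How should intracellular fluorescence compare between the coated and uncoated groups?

The coat depends on its adhesion proteins, so the step to consider is five minutes of sonication. Losing targeting would require widespread protein damage, but sonication and extrusion mainly break and reseal bilayers, with integrins and other transmembrane proteins remaining embedded. With chilled lysis and the usual ice bath during sonication, plenty should stay functional.

Expect brighter intracellular fluorescence with coated particles than with uncoated ones, because better attachment promotes endocytosis. Both signals should rise from 1 to 5 hours, with the gap probably clearest at 3 and 5 hours, though its size depends on your carcinoma line. Look for cytoplasmic puncta first, followed by nuclear signal as doxorubicin is released.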